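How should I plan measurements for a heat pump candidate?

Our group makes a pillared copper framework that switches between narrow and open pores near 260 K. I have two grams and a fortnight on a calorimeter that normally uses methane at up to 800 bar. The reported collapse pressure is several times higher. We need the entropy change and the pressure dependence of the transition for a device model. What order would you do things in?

Best answer: Reserve time to characterize the powder after pressurization, because it may come out as a new material. Collapse thresholds depend on the medium. A gas that enters the pores can act far below them, moving the transition by tens of kelvin within hours and leaving much of the mass inactive, partly as a dense polymorph. This is known from ZIF-4 in nitrogen, so step 3 must decide whether it matters for you.

1. Record calorimetry and diffraction across the fresh powder's transition, and quantify what never switches. Check particle size, since coarse crystals may be inactive from the start.

2. Decide whether the device will contain gas. If your model concerns the empty framework, use a liquid that cannot enter its pores.

3. If you keep methane, hold fresh portions at working pressure for increasing times, perhaps 3, 10, 24 and 48 hours. Rescan each at ambient pressure, looking widely for a faint, displaced peak. Continue until its position and area level off.

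4. Repeat quantitative diffraction on recovered powder on both sides of its transition. Using fractions of total mass, calculate f = 1 − w(dense) − w(untransformed). Report ΔS(total) and ΔS(active) = ΔS(total)/f, calling the latter a lower bound if any inactive material goes uncounted. The total-mass value predicts the heat from a weighed charge.

5. Pair the pressure runs with the ambient scan taken after exposure. Fit dT/dp to pressurized points alone, because decompression probably changes the gas loading.

6. Compare that slope with Δv/ΔS(active), where Δv is the specific volume change, and check isobaric heats against isothermal pressure sweeps. Fading heat with a nearly steady slope suggests that inactive mass is growing.

If time runs short, protect steps 3 and 4. Recheck stored powder before reuse, and do not count on evacuation to reverse a dense phase.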